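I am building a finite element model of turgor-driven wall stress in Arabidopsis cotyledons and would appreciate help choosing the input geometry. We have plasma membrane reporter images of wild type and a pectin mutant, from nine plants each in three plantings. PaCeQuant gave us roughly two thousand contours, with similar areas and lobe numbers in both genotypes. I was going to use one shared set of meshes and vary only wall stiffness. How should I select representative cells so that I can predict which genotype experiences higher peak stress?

Your shared meshes assume equal geometry, and those contours cannot establish that alone. Segmentation can fail preferentially on expansive, intricately lobed cells. If the mutant has more of them, their removal makes the genotypes converge, and your stress predictions inherit the error. The evidence comes from limited work on stained tissue, so the size of any bias with your reporter has to be measured.

1. Display the contours on the original micrographs. For both genotypes, count whole, well-focused cells that have no contour or were cut into pieces, and note whether they are the complex ones.
2. Build an independent reference set, which deserves most of your effort. Anonymize the images, add a diagonal to each, and delineate in ImageJ every whole, well-focused cell in contact with it. Around 60 to 100 cells per genotype per planting, spread over all nine plants, is workable.
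3. Extract area, circularity as 4π × area / perimeter², and solidity as area / convex hull area. More lobed cells generally score lower on the last two.
4. Plot reference and automated distributions together for each genotype, concentrating on the largest and least circular cells. A diagonal oversamples large cells, so also divide the reference set into detected and undetected cells and compare those. Where one cell gets different values from the two methods, suspect boundary placement.
5. Compute the genotype effect from each dataset, with the plant as the experimental unit. Should they conflict, or detection prove shape dependent, use the reference measurements and mesh those outlines separately for each genotype, remembering their tilt toward large cells. Rescaling automated contours by a constant cannot restore absent shapes.
6. State that your lobe numbers, and any lobe widths or PCA, apply only to segmented cells. Share meshes only if the reference confidence intervals exclude geometric differences big enough to matter in your model.

If almost all eligible cells were contoured properly and both methods match from the simplest shapes to the most complex, you can sample your meshes from the PaCeQuant set.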